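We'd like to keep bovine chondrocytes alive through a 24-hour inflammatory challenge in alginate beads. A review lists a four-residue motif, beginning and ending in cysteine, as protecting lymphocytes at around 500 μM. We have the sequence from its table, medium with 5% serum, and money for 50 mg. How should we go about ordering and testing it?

Your information has passed through a summary, and summaries tend to keep a compound's name while shedding its modifications. Anything rebuilt from that name may behave quite differently from the original.

For peptides, it's the end groups that commonly go missing. Send a supplier the letters in that table and you'll get free termini. Yet a short peptide with cysteines at its ends can rescue lymphocytes in capped form and badly injure them with the caps off. That toxicity is sparsely documented, and I can't say that chondrocytes in alginate will share it, but I'd assume so at high doses until you've checked. You could otherwise spend the budget on something that adds to the killing, and abandon a useful motif.

Go back to the original methods for the terminal chemistry. Write N-terminal acetylation and C-terminal amidation on the order, for the serine control too, and confirm Ac- and -NH2 on delivery. Reduce the peptide before use, keeping residual reductant equal across groups. Then expose unchallenged beads to roughly 10 to 600 μM for 24 hours in your own medium, measuring ATP and membrane integrity. Try for protection across the doses that keep about 90% of untreated viability, including the low ones, since the effective range varies with cell type.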